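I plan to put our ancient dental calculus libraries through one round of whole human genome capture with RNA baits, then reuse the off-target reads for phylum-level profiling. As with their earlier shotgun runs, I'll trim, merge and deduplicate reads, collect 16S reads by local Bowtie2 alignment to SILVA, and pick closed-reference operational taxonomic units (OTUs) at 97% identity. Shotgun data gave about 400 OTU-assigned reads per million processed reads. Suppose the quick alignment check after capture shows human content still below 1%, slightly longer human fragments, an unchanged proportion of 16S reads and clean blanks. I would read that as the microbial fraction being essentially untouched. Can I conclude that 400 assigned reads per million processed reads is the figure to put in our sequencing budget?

The budget depends on three successive yields: processed reads per raw read, 16S candidates per processed read, and OTU assignments per candidate. The figure of 400 is the product of the last two, and the quick check measures only the middle one.

Dilution by human DNA can cost at most 1%, so it is negligible. Clean blanks argue against added contamination. Baits could pull down conserved ribosomal sequence, but the unchanged 16S proportion excludes a large net enrichment.

The assignment step has more room to move. A few copies of a 1.5 kb gene in a genome of 2 to 3 Mb imply roughly 1,000 to 2,000 16S reads per million bacterial reads. On that estimate, only 20 to 40% are being assigned. Local alignment accepts a short matching stretch and clips the rest, whereas OTU picking demands 97% identity over essentially the whole read. The same number of candidates can therefore give quite different numbers of assignments.

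Capture could plausibly change those candidates. With human content below 1%, nearly everything recovered is microbial DNA that survived hybridisation, washing and reamplification, all of which can select on length and base composition. The longer human fragments hint at such selection, although microbial lengths remain unmeasured. Longer reads dilute terminal damage and align more readily, but they also extend further into variable or flanking sequence that may fail the threshold. The direction is uncertain, and a shift of ten percentage points in assignment would change the yield by a quarter to a half.

The first yield is also at risk. Washing discards most microbial molecules, and PCR restores their mass without restoring their diversity. At 400 per million, 10,000 assigned reads require 25 million unique molecules. A shallow check could look normal even though deeper sequencing would return mostly duplicates, a loss that a rate calculated after deduplication conceals.

The check therefore does not establish 400 as the budget figure. Run the post-capture reads through the full OTU pipeline, using a few million to bring counting error to about 3%, and project the unique-read yield at the intended depth from their duplication. Base the budget on the resulting assigned reads per million raw reads.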